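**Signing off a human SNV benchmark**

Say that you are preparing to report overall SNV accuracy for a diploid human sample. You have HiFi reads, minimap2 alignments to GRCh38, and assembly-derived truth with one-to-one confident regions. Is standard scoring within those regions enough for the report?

Reads originate throughout a genome, whereas masks govern only where calls count. In maize mapped to another line, that lets reads without one-to-one counterparts create false calls in scored regions. Your sample is diploid human, for which ordinary minimap2 mapping and masking work well for SNVs.

Proceed normally. Run HaplotypeCaller at ploidy two, drop SNVs with quality by depth under 2, and compare with truth using RTG vcfeval inside the confident regions. Put SNV precision P, recall R and F1 = 2PR/(P+R) in the report, and sign it off.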